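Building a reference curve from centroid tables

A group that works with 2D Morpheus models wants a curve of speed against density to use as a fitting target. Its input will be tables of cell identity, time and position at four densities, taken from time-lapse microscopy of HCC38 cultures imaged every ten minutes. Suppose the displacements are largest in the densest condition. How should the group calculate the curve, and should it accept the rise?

Each row of such a table arises when a cell's outline is reduced to a centre point r at time t. Successive rows give a displacement, so speed over one interval is |r(t + Δt) − r(t)|/Δt. Because a longer interval cuts more corners from a winding path, Δt must be the same at every density. Averaging within each track, and then across the cells in a culture, gives one value per culture.

A simulation yields tables that look identical, but its positions also depend on the rules for updating pixels. When they come from unconstrained PersistentMotion in 2D Morpheus, speed grows with density, and requiring connected cells reverses that trend. A rise from that source has to be rerun with connectivity enforced before anyone interprets it.

These positions will come from a microscope, so no lattice setting has any part in them. Living cells can speed up in a crowd, and HCC38 cells in 2D culture are known to do so. The group should set Δt to ten minutes, plot the culture means against density, and adopt the rising curve as its target.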